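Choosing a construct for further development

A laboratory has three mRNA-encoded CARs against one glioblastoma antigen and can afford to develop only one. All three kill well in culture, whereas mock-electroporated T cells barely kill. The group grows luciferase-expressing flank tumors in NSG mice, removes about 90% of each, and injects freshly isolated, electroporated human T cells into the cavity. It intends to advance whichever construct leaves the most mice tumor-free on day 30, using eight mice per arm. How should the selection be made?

Rank the constructs by their effect on tumor burden during days 2–8. After near-total resection, locally injected unexpanded T cells can clear roughly 80–100% of subcutaneous xenografts without any CAR, however little they kill in culture. High local effector-to-target ratios and alloreactivity are possible causes. A day-30 ranking could therefore pick a winner by chance.

For 80% power at two-sided 5% significance, comparing remission rates p₁ and p₂ takes about 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² mice per arm, or about 140 for 95% against 85%. Timing is more informative, because a transient CAR acts early, while background regression tends to start around day 8.

1. Consider expanding the cells for about five days, which tends to reduce background remission and graft-versus-host disease.
2. Pilot each donor for CAR expression time, the onset of mock regression, and σ, the standard deviation of the change in log bioluminescence. Evidence for the early window comes from expanded cells dosed twice, so verify it for fresh cells or single doses. Then fix the window.
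3. Allow 16(σ/Δ)² + 1 mice per arm, where Δ is the smallest difference between constructs that would change the choice. Assuming σ = 0.6 and Δ = 0.8 gives ten, before allowing for multiple comparisons.
4. Enroll mice using a postoperative imaging cutoff, since leaving a quarter of the tumor can prevent remission altogether.
5. Randomize to the candidates, saline, mock cells, and an irrelevant CAR, using the same donors across cell arms.
6. Image after surgery and on days 2, 4, 6, and 8. Subtract each mouse's baseline log signal from its value at the window's end.
7. Among constructs that beat both T cell controls, favor the largest reduction, reporting its uncertainty. Keep day-30 remission secondary.

The background rate rests on few animals and donors in one model. It should not be assumed for bulky or intracranial tumors, systemic delivery, or immunocompetent hosts.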